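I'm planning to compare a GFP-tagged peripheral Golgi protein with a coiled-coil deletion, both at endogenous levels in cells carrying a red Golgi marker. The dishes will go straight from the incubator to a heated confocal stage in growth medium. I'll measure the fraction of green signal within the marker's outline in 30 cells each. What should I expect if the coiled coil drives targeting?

With a loosely attached protein, I first ask whether preparation could change what is visible. Chemical treatments can be selective, as when resin embedding somehow removes collagen's X-ray peaks from muscle but spares the filament peaks.

Fixing and permeabilizing can make weak Golgi targeting look normal, probably by draining soluble protein, and can also abolish real targeting. Labs differ on this, so fixed results need checking live. But your cells will be alive in medium, with no fixative or detergent to cause either error.

Go ahead as planned. If the coiled coil drives targeting, expect a more diffuse mutant with a smaller background-subtracted Golgi fraction. Wild type's own fraction may be modest, and overlapping cytosol will keep the mutant above zero, so base your conclusion on the difference between them.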